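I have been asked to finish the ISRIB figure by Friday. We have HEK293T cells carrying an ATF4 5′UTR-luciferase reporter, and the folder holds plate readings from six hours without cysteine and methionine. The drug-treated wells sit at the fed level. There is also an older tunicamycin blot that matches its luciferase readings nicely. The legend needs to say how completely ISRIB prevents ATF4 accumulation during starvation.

I need a starvation blot first. Starvation induces this reporter weakly, and ISRIB can flatten it while only partly lowering endogenous ATF4, so the tunicamycin match won't carry over. I'll collect luciferase and protein at six hours from fed and starved cells, with and without drug, keeping a tunicamycin pair as my full-block reference. Once I've checked that induction clears the noise, I'll calculate (starved − starved with drug)/(starved − fed) for each readout. Both values go in the legend, and my statement about accumulation will rest on the blot.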